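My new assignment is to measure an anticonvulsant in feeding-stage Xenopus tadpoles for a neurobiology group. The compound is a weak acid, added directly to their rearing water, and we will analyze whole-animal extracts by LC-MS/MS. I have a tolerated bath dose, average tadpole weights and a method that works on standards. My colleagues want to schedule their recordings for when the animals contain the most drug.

The natural first move is to soak them overnight and assume they have filled to something near the bath concentration. That requires efficient entry and rates of uptake and removal that stay put. I cannot count on either. A mostly ionized acid may enter poorly, and these tadpoles have working organs of elimination. If clearance speeds up or entry slows, their drug content can fall in an unchanged bath.

For millimolar valproate in week-old zebrafish, a reasonable expectation is a few percent of the bath at one hour and about a third as much the next morning. Experience varies between laboratories, and I have another species, so I must test whether anything similar happens here.

First, and most importantly, I will collect at 5 minutes, 30 minutes, 1 hour, 3 hours, 8 hours and 18 hours. I will start with six animals per pool and run the series on three days.

Second, I will rinse every pool for 15 seconds in 1% bovine serum albumin. Animals dipped and immediately rinsed will show how much signal comes from adhering water.

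Third, I will make standards in tadpole homogenate, reaching down to tissue levels of 0.1% of the bath and up as far as the pilot requires. The vial concentration will be tissue concentration × pooled mass / extract volume. I will avoid giving the overnight extracts extra dilution, since they may be as weak as the earliest ones.

Fourth, I will divide ng/g by molecular weight to obtain µM, taking density as 1 g/mL, and plot the points before fitting anything. A plateau model is justified only if they flatten.

Finally, any drop will send me to the final bath concentration, pH, health scores and a metabolite search before I blame metabolism. I will recommend recording both near the observed peak and overnight, since the body total cannot tell me what reaches the brain.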